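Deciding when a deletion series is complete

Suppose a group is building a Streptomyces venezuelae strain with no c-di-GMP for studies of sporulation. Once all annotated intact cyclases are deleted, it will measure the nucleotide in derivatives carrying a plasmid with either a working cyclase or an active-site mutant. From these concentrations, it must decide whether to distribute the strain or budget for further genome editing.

Add the deletion strain with empty vector, and grow it beside both derivatives and empty-vector wild type under identical conditions. The mutant alone could end the project too early. In cultured Shigella flexneri, deleting the intact cyclases leaves a nearly normal pool that becomes undetectable when a dead cyclase is expressed. Laboratories report differing outcomes, and other species need their own check.

Determine the detection limit and confirm the readings with an independent assay. If the controls disagree, report both and judge the strain by empty vector.

Should a pool remain, look for pseudogenes retaining a catalytic domain after a premature stop. They are possible sources, though their own catalysis has not been demonstrated. Express each through to the stop codon of its intact ortholog, with empty vector and a gene lacking the domain as controls. Delete those that raise the signal, comparing each resulting strain with wild type and its immediate parent. Some c-di-GMP may persist even then.

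If both controls are undetectable, distribute the strain as having c-di-GMP below the stated limit. If empty vector shows a pool, budget for more work.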